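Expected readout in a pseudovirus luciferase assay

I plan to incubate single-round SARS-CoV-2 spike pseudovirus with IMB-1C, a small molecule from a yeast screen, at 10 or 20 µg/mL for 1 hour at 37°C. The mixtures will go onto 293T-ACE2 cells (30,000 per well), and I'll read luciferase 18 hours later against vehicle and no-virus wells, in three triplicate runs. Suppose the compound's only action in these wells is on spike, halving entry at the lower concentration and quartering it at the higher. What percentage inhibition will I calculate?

Percentage inhibition is 100 times one minus the ratio of treated to vehicle signal, after subtracting the no-virus reading from both. For this to be wrong despite normal controls, something must break the proportionality between entry and light in the wells that receive virus.

One candidate is toxicity. Neither vehicle nor no-virus wells would reveal IMB-1C killing cells, and losing 20% of the signal that way would turn 50% inhibition into 60%. However, the compound is stipulated to act only on spike, which excludes both toxicity and direct inhibition of luciferase. A viability measurement would matter for establishing that mechanism, but it does not alter this prediction.

A second candidate is luciferase carried over in the virus stock, which no-virus wells cannot subtract. Eighteen hours is ample for a VSV-based reporter but fairly early for a lentiviral one, so this deserves sizing. If entry-independent light made up 10% of the vehicle signal, the results would be 45% and about 68%. A working stock on these highly permissive cells usually gives a signal far above that background, so a shift of a few points at most is more likely. Particles lacking spike would provide a check.

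The last candidate is saturation, with so much virus that halving entry fails to halve the light. Luciferase sums expression across cells and can keep rising even when a cell receives several particles, and a single-round virus cannot spread to make up the deficit. Substantial compression would require an excessive inoculum or an overloaded detector, and nothing here suggests either.

The calculated inhibition should therefore be about 50% at 10 µg/mL and about 75% at 20 µg/mL, corresponding to background-subtracted signals of one half and one quarter of the vehicle value.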